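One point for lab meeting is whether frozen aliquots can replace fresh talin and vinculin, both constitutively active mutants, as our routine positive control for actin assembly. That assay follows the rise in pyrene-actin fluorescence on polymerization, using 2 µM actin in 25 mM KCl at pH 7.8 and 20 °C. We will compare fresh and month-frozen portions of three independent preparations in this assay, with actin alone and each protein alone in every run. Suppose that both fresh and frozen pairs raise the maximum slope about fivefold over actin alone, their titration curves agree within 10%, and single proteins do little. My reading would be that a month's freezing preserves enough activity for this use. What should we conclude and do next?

The fivefold figure is a ratio of maximum fluorescence slopes. It arises when talin and vinculin act together, filaments form faster, and pyrene brightens as labelled actin joins them. So I would ask whether freezing could damage the proteins while leaving that ratio unchanged.

The most plausible route is saturation. With the pair in excess, you could lose much of the active protein and still see the same slope. But such a loss would shift the titration towards higher concentrations, and your curves agree within 10%, which argues against any loss that matters here.

Freezing might instead create aggregates that nucleate actin, replacing real activity with an artefact, or the storage buffer might speed assembly in your low-salt conditions. Either should show up with the single proteins, which do little. An artefact that needed both proteins and also reproduced the fresh titration in three preparations would be a remarkable coincidence.

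Fluorescence can also change without a matching change in polymer, for example if bound protein alters pyrene's brightness. That could affect whether a fivefold slope means exactly fivefold faster assembly. It would apply equally to the fresh control you already accept, though, and your question is whether frozen material gives the same response in the same assay.

The denominator could drift too, since fresh and month-frozen portions of one preparation are necessarily measured on different days. Actin alone in every run accounts for much of that, and drift is unlikely to have cancelled freezing damage across three independent sets of curves. Behaviour at physiological salt, or that of the wild-type proteins, might differ, but your control involves neither.

None of these possibilities undermines your reading, and with those results I would be confident in it. A disagreement of at most 10% is small beside a fivefold signal, and you will have tested the material in precisely the job it must do. Tell lab meeting that a month's freezing preserves enough activity for this positive control, and switch to aliquots frozen and thawed as tested, for storage up to that month. No further experiment is needed first.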